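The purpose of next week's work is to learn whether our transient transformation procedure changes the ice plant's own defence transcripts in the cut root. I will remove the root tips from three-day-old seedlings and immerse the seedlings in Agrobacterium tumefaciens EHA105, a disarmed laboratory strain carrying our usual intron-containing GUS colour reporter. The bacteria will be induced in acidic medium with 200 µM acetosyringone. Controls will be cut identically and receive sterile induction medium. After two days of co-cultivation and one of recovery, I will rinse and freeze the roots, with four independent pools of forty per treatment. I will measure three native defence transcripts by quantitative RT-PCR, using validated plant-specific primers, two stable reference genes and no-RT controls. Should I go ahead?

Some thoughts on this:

The cut roots will be healing throughout those three days, and wounding itself induces defence genes. Could that be mistaken for a response to transformation? The controls are cut identically and age alongside the treated seedlings, so healing is present in both groups. They also receive the acidic induction medium, with its acetosyringone. The difference will therefore show what the bacterial treatment adds in a cut root, which fits the question.

What about the bacteria, which will keep multiplying, using oxygen and altering the medium while the sterile control changes little? Those effects could move defence transcripts, as could recognition of bacterial surfaces, DNA transfer or reporter expression. That would matter if the aim were to attribute the response to one of them. Here all are consequences of the procedure being tested, so they belong in the measured effect.

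Could bacteria that survive rinsing distort the measurement? Their RNA may make up part of the extract, leaving less plant RNA per reaction. But that dilutes the targets and both plant reference genes by the same factor, which cancels in the ratio. Plant-specific primers exclude bacterial templates, and the no-RT controls will reveal any DNA contribution. The reporter is not the readout, so its expression cannot masquerade as a native transcript.

Might the response have faded by harvest? An early burst could have, so a flat result would describe the roots after recovery rather than every preceding hour. That is still a sensible endpoint for this procedure. Patchy transformation could likewise dilute a local response, but the whole root is the tissue of interest, and four independent pools of forty provide real replication while averaging out seedling differences.

Yes, I would go ahead as planned. I am fairly confident that this comparison will show whether the procedure appreciably changes these three transcripts in cut roots at the time of harvest.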